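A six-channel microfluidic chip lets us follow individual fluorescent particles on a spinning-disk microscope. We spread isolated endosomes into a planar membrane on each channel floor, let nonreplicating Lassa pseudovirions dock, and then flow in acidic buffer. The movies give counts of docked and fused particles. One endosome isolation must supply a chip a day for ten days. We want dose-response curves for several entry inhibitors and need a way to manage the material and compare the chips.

The usual approach is to freeze one aliquot per chip at −80 °C, but thawed endosomes can form malformed membranes that dock particles normally and no longer support fusion.

Consider how the counts arise. If D particles dock, the expected number fusing is F = D × e × m × (1 − I), where e is fresh control efficiency, m is the fraction of membrane permissiveness remaining, and I is inhibition. Freezing can drive m toward zero. Every dose then gives F near zero, and no calculation recovers I.

Therefore, arrange storage at 4 °C before the isolation, coat chips as needed, and finish within two weeks. Expect to lose roughly a quarter of the permissiveness by then. That estimate rests on limited evidence, so check membrane smoothness and control fusion when fresh and on every chip.

A vehicle channel measures F/D = e × m. Dividing by it cancels aging, giving I = 1 − (treated efficiency / same-chip control efficiency). If control efficiency falls by a quarter, record one-third more docked particles.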